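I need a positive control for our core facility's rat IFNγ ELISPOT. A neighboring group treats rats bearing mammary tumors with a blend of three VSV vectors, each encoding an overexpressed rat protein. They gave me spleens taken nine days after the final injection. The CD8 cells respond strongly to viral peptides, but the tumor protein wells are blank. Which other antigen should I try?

Ask for spleens taken about 30 days after the final injection before switching antigens. CD8 responses to VSV-encoded self proteins can build for weeks after antiviral responses peak, and blending lowers each vector's dose, which can postpone detection further. Your viral wells show that the assay works, but day nine cannot rule out those proteins.

Plate the same cell number, subtract unstimulated spots, and compare with dose-matched, irrelevant-vector rats harvested that same day. The evidence for this delay is limited and comes from mice, so confirm it in your rats before banking cells.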